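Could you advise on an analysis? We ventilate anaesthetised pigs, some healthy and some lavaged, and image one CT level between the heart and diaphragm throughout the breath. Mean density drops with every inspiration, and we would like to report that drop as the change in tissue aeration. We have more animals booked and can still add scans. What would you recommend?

Your plane stays still while the lung slides caudally through it. Just above a pig's diaphragm, density climbs towards the hila at about 3 HU/mm, so each inspiration delivers denser tissue into view. Your drop is therefore likely to be too small, by perhaps 5–15 HU. Findings differ between laboratories, so measure this in the remaining animals.

Record three adjacent slices simultaneously during ventilation, because a breath hold allows extra recruitment. Remove large vessels and bronchi by one rule throughout. The slope of inspiratory mean density against position is g, counted positive when density rises cranially.

Add expiratory and inspiratory volume scans at every PEEP. Register them deformably, confirm the alignment, and extract the slice's mean caudal displacement, d, checking ventral-to-dorsal bands too.

Subtract g × d from the observed inspiration-minus-expiration change. Treat the answer as an unvalidated estimate, and see whether the gap between tracked-tissue and fixed-plane changes in your volumes supports it.

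For the animals already scanned, describe the drop as a fixed-plane measurement that is probably conservative.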